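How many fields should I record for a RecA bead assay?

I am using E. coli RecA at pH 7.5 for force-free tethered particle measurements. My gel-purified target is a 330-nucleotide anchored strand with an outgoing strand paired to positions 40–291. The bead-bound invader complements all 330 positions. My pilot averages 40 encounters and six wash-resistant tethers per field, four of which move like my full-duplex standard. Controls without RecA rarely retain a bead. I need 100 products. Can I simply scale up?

Yes. At four products per field, you need about 25 fields, plus a few spare ones to allow for counting variation.

Simply recording more is a poor strategy when a short immobilized target is base-paired right to its ends. Such DNA gives almost no exchange in a force-free assay at pH 7.5, and it is better to redesign it with single-stranded ends. Your coordinates show that this does not apply. Positions 1–39 and 292–330 are unpaired, so you already have 39 nucleotides on each side that can pair with the invader.

Your pilot also looks normal for that construct. Six stable tethers from 40 encounters is an efficiency of 15%, and it is usual for about two thirds of stable tethers to behave as finished products. There is no reason to alter the DNA or lower the pH.

Keep the recording time, bead concentration and wash the same, continue running your controls, and count only tethers that match the duplex standard toward your hundred.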